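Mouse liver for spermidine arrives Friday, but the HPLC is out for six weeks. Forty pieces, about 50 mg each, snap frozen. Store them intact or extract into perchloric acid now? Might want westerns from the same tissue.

Store them intact at -80 °C. Spermidine keeps well in snap-frozen liver for months, so six weeks is no concern, and you keep the option of westerns. Perchloric acid precipitates the protein and leaves a pellet that is awkward to redissolve and unreliable for blotting.

On Friday, check that there is still dry ice in the shipment, sort the tubes on dry ice and move them into a prechilled box at the back of the freezer. Thawing is the main thing to avoid, because it lets enzymes act on both polyamines and proteins. Small, tightly capped tubes will limit drying, which would distort the weights.

Once the HPLC is running standards properly again, pulverise each piece under liquid nitrogen and divide the powder between cold, preweighed tubes, about 20 mg for spermidine and 20 mg for westerns, keeping any remainder in reserve. Powdering gives both assays equivalent tissue, but practise on spare liver, because it is easy to lose much of a 50 mg piece in a mortar. If losses are high, split the pieces with a chilled blade on dry ice.

For spermidine, homogenise 20 mg in 200 µL of ice-cold 0.4 M perchloric acid containing your internal standard, such as 1,7-diaminoheptane. Leave it on ice for 30 minutes, spin at about 12,000 g for 10 minutes at 4 °C and keep the supernatant. Spread the experimental groups across batches and include a pooled extract in each run. For westerns, homogenise the other portion in about 400 µL of RIPA buffer with protease inhibitors, plus phosphatase inhibitors if needed. That should give roughly 2 mg of protein or more, enough for dozens of lanes.

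I would only extract now if you lack dependable -80 °C storage. In that case, split the tissue first, keep the cleared acid extracts at -20 °C, and freeze the western lysates in aliquots after denaturing them in sample buffer.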